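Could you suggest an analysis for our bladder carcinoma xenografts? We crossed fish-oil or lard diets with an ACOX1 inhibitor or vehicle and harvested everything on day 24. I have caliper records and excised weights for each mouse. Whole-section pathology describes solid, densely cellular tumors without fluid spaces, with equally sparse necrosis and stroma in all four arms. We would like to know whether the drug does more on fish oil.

Fit log tumor weight against diet, drug and their interaction, using one value per mouse. The interaction answers your question. Report the drug-to-vehicle ratio for each diet with its confidence interval, and show the caliper curves alongside.

Bulk can mislead when ACOX1 inhibition on fish oil leaves fluid, necrosis or possibly stroma where cancer cells used to be. Efficacy then has to rest on non-necrotic, pan-keratin-positive cells across whole sections. Your pathology shows matching composition in every arm, however, so weight tracks the amount of cancer and your existing measurements will serve.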